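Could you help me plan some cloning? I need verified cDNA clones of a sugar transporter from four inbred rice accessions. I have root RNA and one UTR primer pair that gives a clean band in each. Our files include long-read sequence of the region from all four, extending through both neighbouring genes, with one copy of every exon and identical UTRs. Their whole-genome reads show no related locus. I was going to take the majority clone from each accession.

Your plan is sound. A majority becomes misleading when a plant makes transcripts from duplicated first exons with different 5′ UTRs, because a forward primer can strongly favour one of them. For uncharacterised accessions, that is a reason to start with two forward primers. Your sequence data already establish a single copy and conserved UTRs in every accession, so your existing pair is enough.

1. Reverse-transcribe DNase-treated root RNA, including a control without reverse transcriptase.
2. Amplify each accession with a proofreading polymerase, using only as many cycles as you need for cloning.
3. Clone the products and sequence several complete inserts per accession on both strands.
4. Take the majority sequence and align it to that accession's own genomic sequence. Isolated base changes absent from the genome are most likely copying errors. Inspect exon junctions to identify any splice variants.
5. Keep a clone that matches the consensus throughout the reading frame, and make a glycerol stock.

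You can then report one coding sequence per accession, noting any recurring splice forms.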